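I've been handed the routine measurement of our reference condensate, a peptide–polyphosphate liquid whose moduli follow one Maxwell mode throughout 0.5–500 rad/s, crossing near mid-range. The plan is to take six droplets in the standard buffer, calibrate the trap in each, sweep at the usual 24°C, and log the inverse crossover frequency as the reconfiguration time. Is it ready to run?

Trap stiffness could vary between droplets, but calibrating in each handles that.

What makes me pause is the formula's fixed picture of the material: if a process is missing from it, my answer silently takes up the difference. Cattle geneticists risk this by declaring DNA-based predictions noise-free, when noise, probably from pedigree and genotype errors, should then depress the fitted correlation with the trait.

For me, trouble would require a second, faster mode. With more than about a quarter of the slow mode's viscosity, it could drag the crossover time down severalfold or worse, and I'd need the slower time from a two-component fit.

But this liquid follows one mode for well over a decade either side of the crossing. Nothing is there to displace it, and G′ equals G″ precisely when ωτ = 1. I'll run the plan as written, invert each crossing frequency in rad/s, and log the mean and spread.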